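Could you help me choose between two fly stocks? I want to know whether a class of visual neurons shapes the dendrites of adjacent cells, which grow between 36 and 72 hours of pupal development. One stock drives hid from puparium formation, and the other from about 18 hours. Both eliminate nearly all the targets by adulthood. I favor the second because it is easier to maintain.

Measure how much target membrane each stock leaves between 36 and 72 hours, and choose on that basis. Drivers that look identical in adults can differ greatly in pupae, because killing and clearance can take days. With an 18-hour onset, roughly half the signal might remain as growth ends. That is a loose guide from limited evidence, so check it as follows.

1. Add membrane GFP to both lines and to controls lacking hid.
2. Dissect at 36, 54 and 72 hours and in adults, and counterstain the neuropil.
3. For each brain, divide mean GFP by mean counterstain in the same region and depth to get R.
4. Compute loss as 1 − mean R(ablated) / mean R(control). Match the ages, since adult controls would mix in developmental changes in expression.
5. Take the line with the greatest loss during growth, provided layers and input projections look normal.

Then compare dendrites across both lines. An unchanged feature suggests independence from the targets only for the hours when they were largely gone.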